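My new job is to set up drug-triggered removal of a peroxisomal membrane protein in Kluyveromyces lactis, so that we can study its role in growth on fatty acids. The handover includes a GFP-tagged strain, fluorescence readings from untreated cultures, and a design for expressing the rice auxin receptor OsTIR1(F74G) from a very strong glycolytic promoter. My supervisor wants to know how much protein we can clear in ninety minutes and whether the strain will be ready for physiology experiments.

First I need to compare receptor levels, with a moderate promoter as my starting choice. I will integrate weak, moderate and very strong versions at one locus. In Saccharomyces cerevisiae, ADH1 gives all the receptor needed, and the stronger TDH3 can cost protein before induction while clearing less afterwards. Perhaps spare receptors keep target and ligase on separate molecules, but that is not established. The evidence covers only a few abundant proteins in W303, so I must find the best level in this species and in our fatty acid medium.

Next comes the tag. I will make sure the degron sits on the cytosolic side, and I will use mIAA7, which tends to disturb resting levels less than AID* or mAID.

I will then add 0.5 µM adamantyl-auxin to growing cultures and collect readings at 0, 15, 30, 60, 90 and 120 minutes. I also need untagged cells for background, B, and the degron-tagged strain without receptor, N. Writing the time course as F(t), I get basal loss from 1 − (F(0) − B)/(N − B) and the share remaining from (F(t) − B)/(F(0) − B). The second number alone would hide any damage done before dosing.

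For rough orientation, S. cerevisiae proteins at the 80th to 90th abundance percentile can lose about 90% in half an hour and over 95% in an hour. If mine is comparable and stalls above 10%, I will examine the lower receptor levels before adding copies or targeting signals. A protein in the top 5% could need two hours or longer. For an extremely abundant one, up to 5 µM auxin might help a little, but I would not expect more receptor to help.

The winning strain will have the least target at ninety minutes and acceptable basal loss. If all three leak too much, I will try brief receptor induction before dosing. GEM-GAL with 800 nM estradiol does this in S. cerevisiae, but it would need validating here, and I would avoid overnight induction because it increases basal loss.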